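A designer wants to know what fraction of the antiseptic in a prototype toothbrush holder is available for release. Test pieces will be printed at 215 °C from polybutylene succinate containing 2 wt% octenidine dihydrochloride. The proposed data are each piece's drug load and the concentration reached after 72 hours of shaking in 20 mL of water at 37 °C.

A quick calculation could mistake water's limit for the holder's. Released mass is concentration C times volume V, so the fraction of load M is CV/M. But C depends on the liquid. For octenidine in 9:1 polylactic acid:polyethylene oxide printed at 210–220 °C, the three-day fraction approaches zero in water and one in 2 wt% Tween 20 surfactant. If polybutylene succinate behaves likewise, water would hide releasable drug. Therefore, measure CV/M for matched pieces in water, Tween solution and, to represent use, tap water. Keep water if it and Tween both release well. Choose Tween if only Tween does.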